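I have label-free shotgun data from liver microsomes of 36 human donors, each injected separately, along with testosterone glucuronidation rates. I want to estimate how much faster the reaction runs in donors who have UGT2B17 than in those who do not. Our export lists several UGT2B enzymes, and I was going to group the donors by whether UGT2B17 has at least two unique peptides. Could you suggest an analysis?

UGT2B17 has very similar relatives, so donors lacking its gene may still show several "unique" peptides. Your rule could mix the groups, while demanding zero peptides could leave no negatives.

Regroup first. Using only UGT2B17-exclusive peptides, calculate each donor's percentage coverage of the residues those peptides cover across all donors. Plot this against their mean spectral count, and look for a gap. Nearly complete, strong signal means present, while patchy traces mean probably absent. Set ambiguous donors aside, genotype representatives, and then compare rates. If no gap appears, relate rate to abundance.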